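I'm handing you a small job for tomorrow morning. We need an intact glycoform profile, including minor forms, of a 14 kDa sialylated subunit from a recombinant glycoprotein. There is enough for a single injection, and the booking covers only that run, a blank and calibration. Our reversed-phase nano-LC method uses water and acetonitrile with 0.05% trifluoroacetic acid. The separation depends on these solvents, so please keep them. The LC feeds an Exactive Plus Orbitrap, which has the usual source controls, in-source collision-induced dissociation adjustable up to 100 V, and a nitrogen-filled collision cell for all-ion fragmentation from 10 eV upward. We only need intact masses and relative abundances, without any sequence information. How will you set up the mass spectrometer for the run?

My first instinct is a plain full scan with everything gentle, since I want intact masses and sialic acids come off easily. But that habit suits formic acid, which leaves proteins fairly clean. Trifluoroacetate clings to protonated sites, so each glycoform could become a ladder spaced by 114 Da, dividing its signal and burying minor forms. The solvents are fixed, so I have to remove the adducts inside the instrument.

Would heat do it? A warm transfer capillary helps, but I doubt it will clear tight ion pairs. High in-source dissociation might, though it acts while ions are still desolvating, and I cannot tune the margin between incomplete cleaning and sialic acid loss. That loss would be particularly misleading, because it mimics real glycoforms.

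That leaves the collision cell. Its fragmentation label need not put me off, since small molecules and peptides break at energies that a 14 kDa protein can spread over far more bonds. At the minimum setting, collisions with nitrogen should drive off noncovalently held acid more readily than they break glycosidic bonds. There is no precursor selection either, so every glycoform is transmitted. Higher charge states might still shed some sialic acid, and I need to be able to see that within this injection.

I will therefore calibrate, run the blank and acquire in positive mode with all-ion fragmentation at 10 eV as my intended profiling scan. I will use a capillary near 275 °C, little or no in-source dissociation, 140,000 resolution and about m/z 1,000 to 3,500, allowing for the lower charges that this acid produces.

I will alternate that scan with an otherwise identical full scan without collision energy, keeping microscans few enough to sample each peak. If the 114 Da ladders collapse without intensity shifting downward by 291 Da, I will quantify from the collision scans. Otherwise, I will use the gentle scans and sum their adducts. I am fairly confident that 10 eV will preserve the glycans, and only moderately sure it will clear every adduct.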